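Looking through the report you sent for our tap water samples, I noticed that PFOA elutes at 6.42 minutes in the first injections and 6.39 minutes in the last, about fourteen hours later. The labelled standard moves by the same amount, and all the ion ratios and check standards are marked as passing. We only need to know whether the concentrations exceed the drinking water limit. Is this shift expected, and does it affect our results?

Yes, this shift is expected, and it does not affect your results. The change of 0.03 minutes is about two seconds, or 0.5%, which is well within normal retention time tolerances. Small changes in column temperature or solvent composition commonly cause this much drift over fourteen hours.

The details you noticed are the ones we use to confirm that all is well:

- The labelled standard moved by the same amount. It behaves almost identically to PFOA, so their staying together supports the peak's identity.
- The ion ratios passed, which is a separate check that the signal is PFOA.
- The check standards passed, showing that the calibration held throughout the run.

Concentrations are calculated from the area of the PFOA peak relative to the labelled standard, so no correction or reanalysis is needed.

You can compare the reported values directly with your limit. Make sure the units match (0.001 µg/L is 1 ng/L), and check whether the limit applies to PFOA alone or to a sum of several PFAS. A result marked "less than" shows that you are below the limit provided the stated reporting limit is at or below it. If a value is so close that the measurement uncertainty overlaps the limit, follow your regulator's rule for borderline results, which may call for a second sample.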